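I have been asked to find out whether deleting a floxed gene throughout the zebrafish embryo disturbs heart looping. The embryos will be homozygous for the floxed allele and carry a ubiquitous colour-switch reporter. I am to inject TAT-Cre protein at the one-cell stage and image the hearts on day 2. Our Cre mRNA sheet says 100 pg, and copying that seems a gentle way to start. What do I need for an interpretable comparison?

Normal hearts at 100 pg would tell me nothing, as that much protein leaves a reporter undetectably recombined. Even 0.5 ng gives mostly mosaics, while about 1 ng fully converts most healthy larvae. At 10 ng, death and malformation would muddy my phenotype.

My locus might respond differently, so I'll compare 0.5, 1, 2 and 5 ng with mock injections, checking original-colour loss and using PCR for the undeleted gene. I'll judge toxicity in reporter fish without the floxed gene. My first needle will deliver 2 nL at 1 µg/µL into the cell.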